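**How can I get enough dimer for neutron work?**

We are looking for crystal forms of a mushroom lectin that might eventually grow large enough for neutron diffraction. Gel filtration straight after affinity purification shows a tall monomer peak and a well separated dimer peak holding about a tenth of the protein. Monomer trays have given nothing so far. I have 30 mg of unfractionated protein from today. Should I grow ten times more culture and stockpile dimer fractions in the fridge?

**Best answer**

Leave up to half of today's protein at 4 °C for a few days, at several mg/mL, and then repeat the gel filtration. Slow association can turn a small dimer peak into the main one, so you may already have enough protein.

Follow it with identical analytical injections each day for three days or more, since one night can miss much of the rise. Divide the dimer area by the sum of both peak areas, and run the preparative column when that number settles. Stop waiting if it stays flat, aggregates build up or recovery drops. Reducing and nonreducing gels will reveal proteolysis or disulfide linkage.

Avoid the fridge stockpile. Isolated dimer can regenerate monomer and lose its ability to crystallize. Prepare plates first, collect the peaks without the overlap, concentrate and dispense immediately. Flash-freeze spare aliquots, and check one on the column after thawing.

Meanwhile, separate the other half today and screen fresh monomer, using the screens, mg/mL and temperature planned for the dimer. Support for this approach is only qualitative, so let your own time course and trays decide.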